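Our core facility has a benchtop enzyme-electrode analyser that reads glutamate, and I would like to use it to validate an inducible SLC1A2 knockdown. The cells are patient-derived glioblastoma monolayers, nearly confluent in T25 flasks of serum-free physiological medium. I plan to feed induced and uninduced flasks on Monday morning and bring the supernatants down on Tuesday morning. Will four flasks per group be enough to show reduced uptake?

Move your sampling into the first three hours after Monday's feed. That matters more than the number of flasks. Your medium supplies around 100 µM glutamate, and such monolayers can remove it in about 3 hours, leaving next to nothing for the remaining 21. Even a knockdown that halved uptake could finish it by Monday afternoon. On Tuesday, any instrument would then report equal consumption, because both groups used all you gave them.

Take small aliquots at 0, 0.5, 1, 2 and 3 hours, with follow-ups at 6 and 24, and treat a flask without cells identically. Subtract its drift, then fit a line to each culture's initial decline. Calculate uptake in nmol/h/mg as the hourly drop in µM × volume in mL ÷ protein in mg, and compare those values between groups.

Find out the analyser's detection limit in your medium, because several fitted readings must lie comfortably above it. If they do not, or if omitting the final fitted reading shifts the slope noticeably, collect sooner or use more medium.

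Not every lab sees such fast clearance, so try one uninduced flask first.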